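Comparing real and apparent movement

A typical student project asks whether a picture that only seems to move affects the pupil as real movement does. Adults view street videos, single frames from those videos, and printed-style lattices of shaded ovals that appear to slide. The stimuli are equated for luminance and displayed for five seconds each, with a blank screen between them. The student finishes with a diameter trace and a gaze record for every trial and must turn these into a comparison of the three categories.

Pupil responses to equally luminous stimuli can become category-specific as early as 350-500 ms after onset. Scenes may evoke continued dilation, whereas motion illusions may evoke a constriction that starts to reverse at around one second. The custom of excluding the first second or two as light reflex removes this dip, inflates the illusion's score and can present a rebound as simple dilation.

The most important choice is therefore the scoring window. For each trial, calculate

score = mean diameter from onset to offset − mean prestimulus diameter.

Apply the same window to all categories. Retaining the short initial period in which they behave alike costs little. If it must be excluded, take the cutoff from the point where pilot traces stop overlapping.

Because a fall and a rise can average to nothing, also fit

diameter = a + b × time

to the early divergence, approximately 400-650 ms. Compare the slopes within participants, reading a negative b as constriction.

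A five-second mean dilutes brief events, so specify additional means in advance, such as 0-2 s and 2-5 s. Present the uncut traces and state whether the conclusion survives removal of the first second. Examine absolute diameter wherever a trace levels off, since little dilation is possible near 8 mm.

Establishing the cause requires controls. Pair each lattice with a version that does not slide but has similar luminance, colour and shapes, and preferably the same contrast and spatial frequency. After recording, have everyone rate the motion in each image. Comparing observers who did and did not see a given lattice slide holds its physical features constant, provided their gaze was similarly stable.

The evidence for these timings is narrow, and contrast remains a possible explanation for the dip. Verify the time course on the display in use, especially if stimuli are brighter than the blank, when reflex constriction may dominate for longer. Describe an early difference as perceptual only when the controls support that reading.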